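A tagged reporter peptide is meant to show whether an enzyme can close a ring in it. With the enzyme ProcM, a FLAG tag can prevent the reaction, possibly by its charge, while the more neutral HA tag allows it.

A dye-labelled peptide is meant to report binding to a protein. Sometimes the dye makes it insoluble, for reasons unknown, and placing the dye far from the binding motif is no guarantee against this.

The shared pattern is that labelling changes the thing observed.

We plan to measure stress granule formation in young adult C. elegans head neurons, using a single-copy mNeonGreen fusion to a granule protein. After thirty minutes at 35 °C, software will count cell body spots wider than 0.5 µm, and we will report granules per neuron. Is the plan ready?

Not while one labelled form supplies all the evidence, since its behaviour may come from the label.

| Case | Label | Possible misreading |
|---|---|---|
| Ring closure | FLAG | The enzyme is inactive |
| Binding | Dye | The peptide is inherently insoluble |
| Neurons | mNeonGreen | Every spot is a granule |

Counts could therefore be inflated. Though monomeric in vitro, mNeonGreen alone makes largely immobile foci about 0.8 µm wide in these cells. Single-copy expression only weakens them, and changing termini may retain them. Add a tag-only strain matched for promoter, expression, age and heating. Repeat with monomeric EYFP (A206K), which is diffuse in unstressed neurons, and count as granules only spots that survive the swap, are absent from the control and contain an independent granule marker.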